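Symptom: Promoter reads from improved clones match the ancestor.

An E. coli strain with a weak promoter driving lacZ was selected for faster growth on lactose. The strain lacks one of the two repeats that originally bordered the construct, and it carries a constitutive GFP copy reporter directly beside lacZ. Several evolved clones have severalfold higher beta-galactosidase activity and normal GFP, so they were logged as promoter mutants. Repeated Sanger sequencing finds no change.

Likely cause: The cells may have amplified lacZ without GFP. Duplications still arise without flanking repeats, and nothing requires them to include an unselected reporter, however close it lies.

Remedy: Assay lacZ itself by qPCR against a distant single-copy locus, using cells with minimal unselected growth. Calculate target Ct minus reference Ct, and subtract the ancestral value to obtain ΔΔCt. At efficiencies near 100%, dosage is 2^(−ΔΔCt). Reclassify clones above the range of ancestral replicates as amplified, and sequence their junctions. Leave the others unassigned pending a search for upstream or trans-acting changes.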